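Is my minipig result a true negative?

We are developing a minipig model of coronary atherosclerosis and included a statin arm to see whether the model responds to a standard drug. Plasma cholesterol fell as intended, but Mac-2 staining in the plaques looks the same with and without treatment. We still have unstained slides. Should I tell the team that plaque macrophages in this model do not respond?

Best answer: That would be premature. Mac-2 picks out only macrophages with galectin-3, and statins can raise their share, so a smaller population may give the same signal. The evidence comes from other species, so check it in your pigs.

Stain the spare slides for galectin-3, nuclei and a broad macrophage marker, such as CD68 with an antibody validated in pig. Compare totals using the broad marker, and separately report each animal's double-positive count divided by its total macrophage count. Until then, say that Mac-2 area is unchanged and macrophage content is undetermined.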